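In LC-MS of heparan and dermatan sulfate disaccharides from calcium-containing heparinase and chondroitinase digests, an amide column loses separation relatively quickly without EDTA and maintains it with EDTA, an observation from bench experience rather than a matched comparison. EDTA is easily dropped as a redundant stop reagent, because heat already denatures the enzymes and nonvolatile additives can suppress ionization. Choosing a filter plate by cutoff and recovery alone is also unsafe. Polyethersulfone and polypropylene plates leach large amounts of PEG-like polymers into water/acetonitrile, whereas a cellulose plate runs clean. PEG can suppress electrospray ionization.

After digestion, add EDTA to 2.5 mM final, a workable starting value for a buffer containing 0.11 mM calcium. Heat at 95 °C for 10 minutes and spin at 3364 × g for 5 minutes. Pass the supernatant through a 30 kDa cellulose plate with the same spin, which largely avoids polymer contamination and gives nearly complete internal standard recovery. Mix the filtrate 1:1 with acetonitrile in glass and inject.

One possible explanation for the column protection is that free calcium harms the column and EDTA chelates it. Alternatively, EDTA may strip or mask metals in the column and LC hardware that bind anionic disaccharides. Adding EDTA works under either explanation, whereas simply removing calcium would help only under the first. Filtration does not remove free calcium, because small ions pass through a 30 kDa membrane.

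If your system differs, keep EDTA in and track the resolution and signal of a pooled digest across your batches. For a different plate, inject a water/acetonitrile flow-through and look for peak clusters with 44 Da repeats.

The EDTA experience comes from calcium-containing digests on a Waters BEH Amide column. Calcium-free digests, other columns and metal-free hardware are untested, so treat EDTA there as a reasonable precaution of unknown benefit. The clean plate is Millipore MSUN03010; order by catalog number, since its membrane is described as both regenerated cellulose and cellulose acetate. Leaching into aqueous digests or after prerinsing is also untested, so do not assume that either makes the other plates clean.

By default, add 2.5 mM EDTA before heating calcium-containing digests bound for an amide column, and filter them through the cellulose plate.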